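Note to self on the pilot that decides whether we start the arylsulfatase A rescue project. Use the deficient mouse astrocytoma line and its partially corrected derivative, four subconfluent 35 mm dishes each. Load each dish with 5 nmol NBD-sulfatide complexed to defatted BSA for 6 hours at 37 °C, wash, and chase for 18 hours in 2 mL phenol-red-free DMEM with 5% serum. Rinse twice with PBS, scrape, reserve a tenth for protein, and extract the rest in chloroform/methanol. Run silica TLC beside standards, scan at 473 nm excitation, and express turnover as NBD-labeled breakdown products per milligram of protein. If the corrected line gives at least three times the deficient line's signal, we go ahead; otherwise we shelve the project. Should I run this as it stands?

The probe must first reach lysosomes. Delivery on albumin places it in the plasma membrane, and 24 hours of loading and chase is reasonable for endocytosis and hydrolysis. The two lines share a background, so a large difference in uptake or saposin B supply is not especially likely. Partial correction is also no obvious obstacle, because modest arylsulfatase A activity can support substantial turnover. Excitation at 473 nm suits NBD, and TLC readily separates sulfatide from its products.

The difficulty comes after cleavage. The probe becomes NBD-galactosylceramide, then potentially NBD-ceramide, which the Golgi can convert to labeled sphingomyelin and glucosylceramide. These analogues are more water soluble than natural lipids, particularly with a short acyl chain. On reaching the cell surface, they meet 2 mL of medium containing albumin and lipoproteins, a large acceptor pool beside a subconfluent monolayer. The same exchange that delivered the probe can then remove its products for 18 hours, and the protocol discards that medium.

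If both lines lost the same fraction and the remainder stayed easily measurable, the threefold ratio would survive. Neither condition is established. Export could leave the corrected line's bands close to the background set by probe impurities and plate fluorescence, compressing a real difference below threefold. A longer acyl chain would lessen this risk without excluding it, and normalizing to protein cannot recover missing product. The size of the loss is unknown, but a false negative would end the project, while keeping the medium costs only a few extractions.

Counting the medium raises a smaller concern, since released sulfatide could undergo some breakdown in serum and add signal to both lines.

The pilot should therefore not run quite as written, a judgment held with fairly high confidence. Collect each dish's chase medium and rinses, extract and run them beside the cells, and apply the threefold rule to total products from cells plus medium per milligram of protein. Include a cell-free dish of probe in chase medium to establish the background.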